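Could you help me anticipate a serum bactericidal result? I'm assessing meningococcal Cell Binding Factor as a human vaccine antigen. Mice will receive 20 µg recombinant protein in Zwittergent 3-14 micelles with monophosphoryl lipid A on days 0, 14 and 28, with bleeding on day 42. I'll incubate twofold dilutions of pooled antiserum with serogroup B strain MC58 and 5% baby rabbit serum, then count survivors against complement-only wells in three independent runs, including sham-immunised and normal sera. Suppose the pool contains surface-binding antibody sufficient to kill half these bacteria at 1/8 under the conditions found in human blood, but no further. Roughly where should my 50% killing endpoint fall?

Killing in this assay depends on antibody activating complement faster than the bacteria can shut it down. MC58 defends itself partly by recruiting factor H through factor H binding protein and NspA. These bind human factor H but essentially not the rabbit protein, so in rabbit serum that protection is lost and less antibody is needed to kill.

Your endpoint will therefore probably lie beyond 1/8, perhaps at 1/32 to 1/256 as a very rough estimate. Using only 5% complement, rather than the usual 20 to 25%, pushes the other way and could shrink the gap, but you cannot assume that the effects cancel. There is no dependable conversion factor.

Sham sera and complement-only wells will establish that killing needs immune antibody, but they cannot reveal this inflation, and all three runs will share it. To judge the antigen for human use, titrate the same pool with about 25% human complement screened for lack of intrinsic killing of MC58. That endpoint should fall much nearer 1/8.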